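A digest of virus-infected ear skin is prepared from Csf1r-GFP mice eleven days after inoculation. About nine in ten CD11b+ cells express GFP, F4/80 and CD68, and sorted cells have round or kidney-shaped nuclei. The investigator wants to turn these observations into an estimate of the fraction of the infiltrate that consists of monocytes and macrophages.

Start with what enters the tube. Let m be the fraction of CD11b+ cells that are conventional monocytes/macrophages, g the Ly6G+ fraction, and r the rest, including dendritic cells and eosinophils. Then

m + g + r = 1.

Let a, b and c be the respective proportions of those groups that are GFP+, F4/80+, CD68+ and mononuclear. The fraction that looks like macrophages is

P = am + bg + cr.

Reading P as m assumes that a is near one and the other two terms are negligible. Requiring four features seems to guarantee a tiny b, as though each were an independent test. However, Ly6G+ cells in inflamed skin can display all four together, while lacking the CX3CR1 reporter expression expected of monocyte descendants. When b approaches one, P approaches m + g, and very different mixtures give the same reading.

Late sampling cannot guarantee a small g either. These cells can build up after monocytes and dominate beyond the first week. Thus g must be measured, and since r cannot be negative,

m ≤ 1 − g.

If g were 0.6, m could be at most 0.4, even with P at 0.9. The procedure follows from this.

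1. Add Ly6C and Ly6G clone 1A8. Anti-Gr-1 recognizes both and cannot isolate g.
2. Define the denominator as CD11b+ singlets lacking CD19, CD90 and NK1.1. Doublets would blend the groups.
3. Separate Ly6C+Ly6G+ from Ly6C+Ly6G− cells, and calculate the bound.
4. Assess GFP, F4/80 and CD68 within each using fluorescence-minus-one controls.
5. Examine ambiguous groups in separate CX3CR1-GFP animals. Surface CD115 is unreliable in these digests.
6. Repeat across both weeks, since g changes with time.

Claim a monocyte/macrophage majority only if most cells are also Ly6G−, and name the Ly6G+ cells by phenotype. Support for a large b comes mainly from one viral model. If your measured g is tiny, the term bg drops out regardless.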